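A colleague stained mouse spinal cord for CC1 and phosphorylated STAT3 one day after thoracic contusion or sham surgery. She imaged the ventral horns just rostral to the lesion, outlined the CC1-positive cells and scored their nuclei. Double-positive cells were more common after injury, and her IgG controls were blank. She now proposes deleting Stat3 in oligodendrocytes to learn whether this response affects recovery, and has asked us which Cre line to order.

Her fields lie in grey matter beside a day-old contusion, where neurons can become CC1-positive. The STAT3 response may therefore be neuronal, and she could spend months deleting the gene in the wrong cells. Her shams cannot settle this, because the neuronal labelling appears only after injury. Blank IgG controls do not reveal which cells bind CC1 either.

Before choosing a line, she should do the following.

1. Score grey and white matter separately, matching distance from the epicenter across animals.
2. Stain spare sections for CC1, phosphorylated STAT3 and NeuN. Compare overlap within individual cells in injured and sham cords to estimate f, the fraction of CC1-positive cells that are neurons.
3. Look for large cell bodies with large, pale nuclei. Injury can weaken NeuN, so a cell lacking it may still be a neuron.
4. Accept a grey matter cell as an oligodendrocyte only if it has nuclear SOX10 as well as CC1. This is the decisive step.
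5. Recalculate positivity for each mouse, separately in confirmed oligodendrocytes and neurons, and see whether the oligodendrocyte increase remains.

Her original rate equals f × N + (1 − f) × O, where N and O are the positive rates in CC1-labelled neurons and true oligodendrocytes. If N exceeds O, a rise in f is enough to mimic induction.

The evidence for neuronal labelling is limited and qualitative, so she must measure its extent in her own sections. Oligodendrocytes may well respond too. White matter, where CC1 remains usable, offers a more reliable test of that, although it cannot identify her ventral horn cells.

I recommend holding the order until she has these answers. Meanwhile, her proposal should describe grey matter cells of unresolved identity that may be neurons, without calling the result consistent with oligodendrocytes.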